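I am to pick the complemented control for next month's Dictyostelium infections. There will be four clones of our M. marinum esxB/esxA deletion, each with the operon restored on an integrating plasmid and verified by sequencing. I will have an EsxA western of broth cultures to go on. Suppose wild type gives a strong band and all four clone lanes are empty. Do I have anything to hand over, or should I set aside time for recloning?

I should keep all four and put them into amoebae before recloning anything. A complement like this can grow about as well as wild type in Dictyostelium with no detectable EsxA in broth. Nobody knows why or how often, so those empty lanes can't choose for me.

I'll run wild type and the deletion parent alongside, check that starting loads match, and compare fold growth over independent infections. The western gets its own line in my report. Any clone that repeatedly beats the parent and comes near wild type is one I'll hand over as our growth control.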